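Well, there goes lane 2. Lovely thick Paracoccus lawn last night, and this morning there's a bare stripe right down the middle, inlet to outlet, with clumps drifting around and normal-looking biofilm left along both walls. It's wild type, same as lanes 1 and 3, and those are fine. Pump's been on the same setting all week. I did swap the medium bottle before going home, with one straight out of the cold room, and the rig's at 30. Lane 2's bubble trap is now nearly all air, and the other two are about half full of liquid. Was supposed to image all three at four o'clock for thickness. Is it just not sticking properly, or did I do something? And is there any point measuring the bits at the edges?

It looks as though a bubble went through, and the cold bottle is the likely cause. Cold medium holds more dissolved gas, which comes out as it warms to 30°C. Once lane 2's trap filled, air could pass down the channel, stripping the middle and sparing the edges. A thick lawn last night and two healthy lanes suggest your strain sticks perfectly well.

Since only that trap filled, it may also have started with less liquid, or have a loose connection upstream. Watch the inlet tubing with warm medium running. Bubbles repeatedly appearing at one fitting point to a leak, so reseat or replace it, whereas tiny bubbles along all three lines point to outgassing.

I'd protect lanes 1 and 3 now, as their traps may be heading the same way. Pause the pump, clamp between the traps and channels, and aseptically vent and refill all three traps. Make sure the medium is up to temperature, then unclamp and restart gently at your usual rate. If the lanes share a waste line, check that lane 2's clumps aren't blocking it.

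The edges aren't worth measuring for thickness. Biofilm by the walls grows under different shear, and what's left may have been partly peeled, so it won't represent the lane. Take an overview picture for your records and exclude it as bubble damage. Go ahead with lanes 1 and 3 at four, scanning their full length for bare tracks first, then taking five or more stacks each at preset positions away from the walls and inlet. Report two lanes, and make up the third in a fresh run, since regrowth in lane 2 won't be the same age.

Next time, leave the replacement bottle at 30°C overnight with a sterile vent filter, and top up the traps before going home. If bubbles persist, keep the bottle a couple of degrees warmer than the rig and raise it above the pump.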